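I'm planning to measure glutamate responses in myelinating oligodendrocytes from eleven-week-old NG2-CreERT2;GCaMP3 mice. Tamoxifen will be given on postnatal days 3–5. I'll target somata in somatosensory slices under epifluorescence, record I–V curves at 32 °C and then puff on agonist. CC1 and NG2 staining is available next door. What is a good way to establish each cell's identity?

The usual concern is that tamoxifen affects ion channels, but ten weeks is ample for it to clear.

I'd think harder about whether your available identifiers belong to just one population. A signature that distinguishes two cell types may be carried by a third, whose activities are then misassigned. People isolating granulocytes from septic blood meet this when their chosen marker, CD66b, brings along monocytic cells, whose transcripts get credited to neutrophils.

For you, a linear curve and CC1+/NG2− staining exclude precursors but let through oligodendrocytes that are still differentiating. In this line those are the likeliest catch, even in adults, because native fluorescence declines with maturation, for reasons not established. You could end up describing their glutamate responses as those of myelinating cells.

Base identity on the sheath. Fill every cell with biocytin, stain for myelin basic protein (MBP), and follow the branches through confocal planes roughly 0.3 µm apart, looking for continuity with positive sheaths. Check that surrounding myelin is stained at that depth before accepting a negative. Label linear CC1+/NG2− cells without sheath evidence as differentiating, putatively premyelinating. Since you need the later stage, arrange a reporter shown to stay bright in it.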